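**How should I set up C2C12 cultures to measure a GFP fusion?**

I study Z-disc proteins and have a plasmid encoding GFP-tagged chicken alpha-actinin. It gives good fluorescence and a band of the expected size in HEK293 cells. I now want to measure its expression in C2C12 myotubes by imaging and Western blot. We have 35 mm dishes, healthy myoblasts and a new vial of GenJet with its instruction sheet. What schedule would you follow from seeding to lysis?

**Best answer**

Transfect the myoblasts while they are attached and nearly confluent, then begin differentiation that same day. The instruction sheet has you treat trypsinized cells in suspension and replate them, but many then stay round, leaving you with a few small, faint myotubes. Detachment and concentrated polymer may stress cells that need close contact to fuse, although that explanation is unproven. Waiting to transfect mature myotubes does not work either.

1. Plate 300,000 cells per dish. Allow about 36 hours for them to reach roughly 95% confluence.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM, and let the tube stand for 15 minutes at room temperature.
3. Aspirate the growth medium, cover the cells with another 200 µL of serum-free DMEM, and drip on the complexes. Keeping these portions separate lets the complexes form at high concentration while still providing enough liquid to cover the cells.
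4. Leave the dish at 37°C for 20 minutes.
5. Add 2 mL warm growth medium and return it to the incubator for 3.5 hours.
6. Rinse with PBS. Add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew this medium daily and plan to harvest on day 7. Much longer culture risks the sheet peeling off.

Before lysis, look for elongated myotubes in brightfield. Photograph five random fields at fixed settings, multiply fluorescent area by total intensity to compare dishes, and confirm expression on your blot.

Support for this recipe is limited to one tagged myosin motor fragment, so collect dishes on several days to find the best harvest time for alpha-actinin. The 3.5-hour wait works, but it may not be the optimum.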